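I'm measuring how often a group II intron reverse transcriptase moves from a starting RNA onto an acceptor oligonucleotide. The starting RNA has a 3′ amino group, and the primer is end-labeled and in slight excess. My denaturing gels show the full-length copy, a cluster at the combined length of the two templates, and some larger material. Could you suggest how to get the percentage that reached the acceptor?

Sequence the longer products before counting them, including the cluster at the right size. Despite the amino group, the enzyme can jump to the end or interior of another starting RNA, and spare primer appears able to initiate at template ends. Either route can give that size without any acceptor.

Divide the longer material into regions and measure each intensity, I. Excise each region, amplify it without relying on acceptor sequence, and collect about 100 independent reads. Find c, the fraction of reads beginning with a properly primed, complete first copy, and a, the fraction of all reads in which that copy continues into acceptor. With U as the full-length unswitched signal, including its short non-templated extensions, calculate:

Percent switched = 100 × Σ(I × a) / [U + Σ(I × c)].

This weighting is unvalidated and sensitive to amplification bias, so check that the inferred side products roughly match a lane without acceptor. Until you have reads, report the longer-product fraction as an upper bound.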